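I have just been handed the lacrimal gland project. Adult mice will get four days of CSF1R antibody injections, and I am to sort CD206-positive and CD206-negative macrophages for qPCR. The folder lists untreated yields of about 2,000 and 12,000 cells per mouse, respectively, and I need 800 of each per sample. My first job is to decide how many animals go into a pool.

I cannot trust one overall depletion figure, because brief blockade may hit subsets unequally. Nor can I assume CD206+ cells survive: that varies between labs even in submandibular glands, and my tissue is different.

I will provisionally keep 10% of each, leaving 200 and 1,200 cells. With a 1.5 safety factor, the scarcer subset requires 800 × 1.5 ÷ 200 = six mice. Before committing, I will pilot our regimen against isotype, count each subset per gland, and confirm losses in sections. Whichever subset then yields fewer cells sets my pool size.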